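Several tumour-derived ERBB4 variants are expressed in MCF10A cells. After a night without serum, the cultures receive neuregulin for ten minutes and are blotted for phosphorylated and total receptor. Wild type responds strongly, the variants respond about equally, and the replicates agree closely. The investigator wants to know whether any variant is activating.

**1. Does this result exclude activation?**

No. Activating variants can resemble wild type after a brief pulse, however tight the replicates. Their status remains undetermined.

**2. Which conditions should come next?**

Use those that test growth: eight days without EGF, keeping 10% serum and other supplements, both with and without continuous 50 ng/mL neuregulin-1β. Then blot again, because sustained deprivation can expose hidden differences.

**3. How is that blot judged?**

Phospho/total ERBB4 reproducibly above identically treated wild type indicates activation. Negatives are uninformative unless a known activator, such as S303F, stands out.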